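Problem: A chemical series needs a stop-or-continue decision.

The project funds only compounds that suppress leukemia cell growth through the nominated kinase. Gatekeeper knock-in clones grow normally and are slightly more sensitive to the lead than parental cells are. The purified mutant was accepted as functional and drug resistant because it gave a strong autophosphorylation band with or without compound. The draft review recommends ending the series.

Diagnosis: The only evidence of enzyme function is autophosphorylation, which can persist when substrate phosphorylation fails. The mutant could be half as active, with another kinase sustaining growth. A lead that inhibits both could then show no resistance, or extra potency, in the clones.

Action: Hold the decision and do the following.

1. Compare untreated mutant and wild-type enzyme on a separate substrate, normalizing to protein amount. If the mutant is weak, seek a more active resistant substitution.
2. Profile the lead against paralogs and coexpressed pathway kinases to identify possible backups.
3. Titrate parental cells and independent clones with the lead, a selective backup inhibitor, a backup-sparing target inhibitor that the mutant resists, and an unrelated drug.
4. Calculate mutant-to-parental EC50 ratios, with confidence intervals from replicate log ratios.

Hypersensitivity confined to the lead and backup inhibitor supports compensation. In that case, report the mechanism as unresolved, because these clones neither disqualify nor validate the series. This explanation has limited, indirect support, so test whether restoring full kinase activity abolishes the hypersensitivity.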